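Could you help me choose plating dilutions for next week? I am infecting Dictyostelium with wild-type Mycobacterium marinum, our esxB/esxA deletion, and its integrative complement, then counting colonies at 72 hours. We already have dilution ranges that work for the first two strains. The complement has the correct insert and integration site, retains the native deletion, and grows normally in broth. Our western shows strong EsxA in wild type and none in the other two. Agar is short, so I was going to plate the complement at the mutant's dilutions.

Center the complement's dilutions on the wild-type range, or its colonies may be too crowded to count. A genetically correct complement can restore roughly wild-type growth without a visible EsxA band, probably because growth needs less protein than a blot detects. Your strong control band shows only that wild-type amounts are detectable.

The evidence is limited and some clones may fail, so extend the series to cover the mutant's range in the first run. Plate starting samples too, and compare each strain's fold increase across at least three independent infections.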